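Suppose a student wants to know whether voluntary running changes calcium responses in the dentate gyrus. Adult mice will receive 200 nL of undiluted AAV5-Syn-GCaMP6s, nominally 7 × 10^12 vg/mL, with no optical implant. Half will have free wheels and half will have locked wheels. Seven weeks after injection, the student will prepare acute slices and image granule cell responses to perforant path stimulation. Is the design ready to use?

**1. What would a hasty review get wrong?**

It would see undiluted GCaMP6s, the dentate gyrus and week 7, and reject the design on the assumption that the mice will be having frequent seizures. That judgement overlooks how the indicator is delivered.

**2. When is that concern justified?**

Generalized seizures arise when 200 nL of AAV9-CaMKII-GCaMP6s or jGCaMP8s is injected into the dentate at 10^13 vg/mL or more. Without an optical implant, GCaMP6s seizures cluster at weeks 6–8. That preparation calls for GCaMP6f or a fiftyfold dilution of the GCaMP6s virus. The synapsin promoter alone is no protection, since synapsin-driven GCaMP6s also causes repeated seizures when targeted to granule cells with Cre-dependent AAV1.

**3. Does this student need to change anything?**

No. The vector here is AAV5-Syn-GCaMP6s, which rarely causes seizures in mice without optical implants. Diluting it fiftyfold would sacrifice signal for little benefit. The student should inject as planned, image both groups at week 7 with identical stimulation, and compare responses using the mouse as the experimental unit.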